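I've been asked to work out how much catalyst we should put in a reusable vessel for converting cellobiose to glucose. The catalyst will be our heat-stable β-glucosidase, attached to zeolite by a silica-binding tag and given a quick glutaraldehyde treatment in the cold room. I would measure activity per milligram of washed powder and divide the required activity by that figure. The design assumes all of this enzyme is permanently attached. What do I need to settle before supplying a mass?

Everything depends on the denominator, which has to count enzyme that is really secured. Washed powder won't tell me that, because the tag survives pH 6 phosphate on its own. If I used 0.5% glutaraldehyde, about half the enzyme would remain active but removable, and I'd credit the powder with roughly double its secured activity. Going to 3% would still leave about a fifth less than 10%, where elution becomes undetectable. So I'll start at 10%.

First, I'll bind about 20 µg of enzyme to each 5 mg portion of zeolite and wash with 50 mM phosphate at pH 6. One portion will get no crosslinker.

Second, I'll resuspend the others in 40 µL of 25% glutaraldehyde plus 60 µL of buffer, working in the hood. That makes 10% (v/v) final. They'll rotate at 4 °C for 1.5 hours and then get three 500 µL buffer washes. The powder will clump, so I'll assay whole portions to keep the mass known.

Third, I'll challenge a treated portion and the untreated one with 100 µL of 1 M betaine, pH 6, for five minutes at room temperature, three times over. Betaine dislodges the tag, exposing whatever the crosslinks failed to hold.

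Fourth, I'll assay every eluate and both pellets. The untreated portion should release its enzyme, and if it doesn't, I'll repeat the challenge with fresh solution. The treated portion should release nothing detectable. Once both conditions are met, its pellet activity divided by 5 mg is my denominator.

Finally, I need to allow for reuse. Even properly crosslinked material keeps only about half its activity after a dozen short cycles at 80 °C. I'll report required activity divided by verified activity per milligram as the fresh charge, and recommend about twice that mass if the vessel must still meet its target after such a run.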